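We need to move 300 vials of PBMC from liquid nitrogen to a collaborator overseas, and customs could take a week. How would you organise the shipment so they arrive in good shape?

Use liquid nitrogen dry shippers through a specialist cryogenic courier. They stay below minus 150°C, and I'd ask for a validated hold time of at least 14 days, ideally 21, when loaded.

1. Settle the transfer agreement, consent coverage, permits and customs invoice first, and have the recipient's broker review them. Confirm the classification with your safety officer, usually UN3373 or exempt human specimen.

2. Send a few spare vials as a pilot, comparing recovery and viability with matched vials thawed at home by the same protocol.

3. Split each donor's vials between two shipments, keeping a reserve if possible. Send the second once the first arrives safely.

4. Charge each shipper as instructed, typically over 24 hours, pour off free liquid and confirm the charge by weight.

5. Check that your boxes fit, sort them in nitrogen vapour, and load quickly with the required secondary packaging, a manifest and a temperature logger.

6. Dispatch on a Monday, avoiding holidays, with written agreement on recharging during delays. Insist on upright handling, as lying sideways sharply cuts hold time.

7. Have the recipient transfer everything straight into nitrogen storage and download the logger.

Dry ice with guaranteed replenishment is a fallback, but over a week I'd only choose it for cells destined for DNA or RNA extraction.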